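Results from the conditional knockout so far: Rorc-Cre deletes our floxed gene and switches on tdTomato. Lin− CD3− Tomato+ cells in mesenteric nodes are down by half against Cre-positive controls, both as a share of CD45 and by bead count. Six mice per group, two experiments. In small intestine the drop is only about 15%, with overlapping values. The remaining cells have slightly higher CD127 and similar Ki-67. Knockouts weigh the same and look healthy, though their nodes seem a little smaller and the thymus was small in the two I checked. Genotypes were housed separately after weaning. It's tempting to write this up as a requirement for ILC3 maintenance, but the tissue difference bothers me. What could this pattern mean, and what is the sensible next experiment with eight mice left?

First check that the missing cells are ILC3s. Rorc-Cre also labels and deletes in αβ T cells, and those with little surface CD3 can dominate a Lin− CD3− Tomato+ gate. With small thymuses and nodes, T cell loss is my leading guess. Contamination varies by tissue, so it could also explain the gut result.

Assuming four mice per genotype, take three of each, freeze their marrow and keep a pair in reserve. Stain nodes and gut for TCRβ and, in its own channel, CD5, which stays high on these T cells. Set the boundary with an FMO and the sample's T cells, then recount CD3− TCRβ− CD5− RORγt+ cells per mouse, reassessing CD127 and Ki-67. Include CCR6, NKp46, CCR7 and active caspase-3, and count thymic subsets and Peyer's patches. Check deletion in sorted gut ILCs, since escapees could mask a loss.

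If the drop disappears, it was probably T cells. If it persists, consider these:

1. Impaired fetal LTi function may have altered the nodes.
2. Homing or retention may be impaired, since ILC3 migration to mesenteric nodes depends on CCR7.
3. CCR6+ ILC3s may be selectively lost. They dominate in nodes, so other subsets could mask their loss in intestine.
4. Separate housing may contribute through microbiota, so cohouse future litters.

Only then make chimeras, mixing each marrow 1:1 with congenic wild-type marrow and analysing irradiated recipients after eight to twelve weeks. Distinguish host cells congenically, because ILC3s partly survive irradiation, and normalise to B cell chimerism. A persistent knockout disadvantage indicates an intrinsic defect, while rescue suggests an environmental or fetal one. Claiming maintenance will ultimately take inducible deletion in adults.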